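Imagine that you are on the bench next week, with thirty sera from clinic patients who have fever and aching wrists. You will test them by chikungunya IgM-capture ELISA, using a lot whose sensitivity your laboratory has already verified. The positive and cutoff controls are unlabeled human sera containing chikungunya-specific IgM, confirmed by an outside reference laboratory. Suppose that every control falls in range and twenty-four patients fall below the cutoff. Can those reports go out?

Holding back those twenty-four reports would be the hasty mistake here, and it would keep clinicians waiting for nothing.

Recall when a valid plate deserves suspicion. Some kits, the original Abcam chikungunya kit being the example to remember, have controls that develop color even when antigen or detection antibody is left out. Give such a kit a weak batch of detection antibody, and infected patients read negative while the controls look perfect. It takes a separately confirmed, virus-specific IgM serum to expose that.

Now look at what is in your control vials. They hold exactly that kind of serum, with no label attached. Their IgM has to be captured, bind antigen and be recognized through the detection reagents, just as a patient's does. Had the antigen or detection antibody failed outright, these wells would have stayed pale. The separate question of whether the lot is sensitive enough was dealt with when your laboratory verified it.

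So you apply the ordinary validity criteria, and you report the twenty-four as chikungunya IgM not detected.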